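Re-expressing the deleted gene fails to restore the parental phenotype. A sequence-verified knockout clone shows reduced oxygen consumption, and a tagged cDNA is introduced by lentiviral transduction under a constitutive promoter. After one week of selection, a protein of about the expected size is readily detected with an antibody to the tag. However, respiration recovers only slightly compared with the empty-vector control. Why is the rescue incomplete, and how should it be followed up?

The likeliest explanations are that the tagged protein is not fully functional, or that part of the respiratory defect belongs to the clone and has nothing to do with the gene. A band on a tag blot does not establish correct localisation, activity or expression in every cell.

Check the construct first. If the protein is mitochondrial, an N-terminal tag can block import, and a tag ahead of a cleavable presequence should be lost on processing, so a strong band may represent precursor. C-terminal tags can also disrupt assembly or membrane insertion. Confirm the isoform and insert sequence, then repeat with untagged cDNA.

Expression may also be uneven or excessive. A resistant pool can contain many nonexpressing cells, while overexpressed membrane proteins can themselves impair respiration. Transduce at an MOI of about 0.3, sort on a separate fluorescent marker, and aim for endogenous levels with a weaker promoter or a doxycycline titration of roughly 10 to 500 ng/ml.

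The quickest way to separate these possibilities is to stain for the tag alongside TOM20, and blot beside parental lysate with an antibody to the protein itself. Meanwhile, measure respiration in two or three independent knockout clones or a fresh pool made with another guide. If those respire normally, suspect an off-target edit or clonal change. Check mtDNA copy number by qPCR too, since depletion can take weeks to recover, and complete loss cannot be reversed by the cDNA.

Repeat the assay two to three weeks after transduction, with several days free of selection antibiotic. Include parental cells carrying empty vector, match any doxycycline across groups because it inhibits mitochondrial translation, titrate FCCP and normalise to cell number.

If correctly localised, untagged protein at normal levels still fails, repair the endogenous locus or introduce guide-resistant cDNA before making a fresh knockout. Preventing a defect that you could not reverse points to lasting secondary damage or a peculiarity of the original clone.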